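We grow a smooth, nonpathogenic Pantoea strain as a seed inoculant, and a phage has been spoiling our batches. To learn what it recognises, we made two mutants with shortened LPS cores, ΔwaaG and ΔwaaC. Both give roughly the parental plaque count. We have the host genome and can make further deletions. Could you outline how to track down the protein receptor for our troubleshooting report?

Counts like yours can arise in two ways. The phage may have no need for the deleted sugars. Alternatively, it may require one on normal cells, but truncation has also removed O-antigen and uncovered a protein that provides another way in. Your plates cannot distinguish these. That switch is known from a single Salmonella phage, so treat it as a possibility to test in Pantoea.

1. Put most of your effort into a core mutant that stays smooth. Use the genome and any structural information to choose a side-branch transferase, then delete and complement it. In Typhimurium the choice is waaB, but your core may need another gene.
2. Silver-stain its LPS beside the parent's. A weakened O-antigen ladder means that proteins could still be exposed, making sensitivity ambiguous.
3. Delete waaL to obtain rough cells with an intact core. If these resist the phage, O-antigen is required and truncations are uninformative. If they are more sensitive than the parent, O-antigen is a barrier.
4. Titre all strains. For plating efficiency, divide smooth mutants' titres by the parent's and truncations' titres by that on ΔwaaL.
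5. Measure binding throughout, including on your two sensitive mutants. Begin with 0.01 phage per cell for 20 minutes, refining this from a parental time course. Spin out the cells and calculate 1 − (supernatant titre / cell-free control titre). Weak binding despite normal plaques suggests that the core helps attachment to rough cells.
6. Interpret the smooth mutant first. Resistance reversed by complementation establishes that your production strain's infection depends on the branch sugar. Sensitivity rules out only that requirement.
7. Preincubate phage with purified LPS. If it binds the branch, parental and complemented preparations should block adsorption, and the mutant preparation should fail to.
8. Finally, delete candidate proteins in both the parent and ΔwaaL. A protein needed only in rough cells does not explain your spoiled batches.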